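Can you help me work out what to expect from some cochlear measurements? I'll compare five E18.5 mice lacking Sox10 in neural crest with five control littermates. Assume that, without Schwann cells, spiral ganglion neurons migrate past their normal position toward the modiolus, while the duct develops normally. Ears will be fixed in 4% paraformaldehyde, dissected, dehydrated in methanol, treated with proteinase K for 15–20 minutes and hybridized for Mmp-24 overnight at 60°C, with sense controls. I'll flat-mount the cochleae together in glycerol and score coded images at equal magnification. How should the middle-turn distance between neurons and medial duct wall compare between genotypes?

I picture the geometry first. The spiral ganglion lies inside the curve of the cochlear duct, between its medial wall and the modiolus. If the duct stays put and the neurons travel too far toward the modiolus, they move away from that wall. Mmp-24 hybridization should mark their cell bodies, and since these neurons come from the otic placode, deleting Sox10 in neural crest should leave them present to be stained.

I do wonder whether flat-mounting could create a gap, since a cochlea without Schwann cells might compress differently. To mislead me, compression would have to shift the ganglion relative to the duct by something like the migration itself, and do so consistently by genotype. A visible overshoot would be several cell diameters, roughly tens of micrometres, which would require substantial local distortion. These tissues are fixed, have normally developed ducts and are mounted together, so I expect mostly shared shrinkage and flattening. Similar duct width and turn diameter in the same images would confirm that.

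I also consider whether dissection or proteinase K could remove the displaced neurons, which lie close to the modiolar tissue being trimmed. However, I'm measuring to the ganglion edge nearest the duct, and losing some of its innermost cells wouldn't move that edge. Wholesale loss would be obvious as torn or missing staining, so this is unlikely to give a convincing false result.

I therefore expect the middle-turn distance to be greater in the mutants, with a wider unstained gap between the Mmp-24-positive neurons and the medial duct wall. I'd measure radially from the wall to the nearest edge of the ganglion at matched positions, averaging within each embryo. The assumptions fix the direction of the difference, while its size has to come from your measurements.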